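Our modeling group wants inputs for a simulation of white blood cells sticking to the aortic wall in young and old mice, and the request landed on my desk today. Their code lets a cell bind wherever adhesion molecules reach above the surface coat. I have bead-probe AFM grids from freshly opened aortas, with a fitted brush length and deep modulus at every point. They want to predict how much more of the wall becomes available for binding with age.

I should classify the sites first, then hand over each mouse's covered fraction and covered-site length separately. Excised aorta is patchy, and bare cells that stiffen with depth return fictitious short brushes. A pooled length would make the simulation spread a thin coat over the very gaps where binding is likeliest. I will fit a two-component Gaussian mixture to log length and log deep modulus, check for distinct clusters that map as patches, and take length only from the long, soft cluster. The remainder gets no brush, although only staining could confirm that it is truly exposed.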